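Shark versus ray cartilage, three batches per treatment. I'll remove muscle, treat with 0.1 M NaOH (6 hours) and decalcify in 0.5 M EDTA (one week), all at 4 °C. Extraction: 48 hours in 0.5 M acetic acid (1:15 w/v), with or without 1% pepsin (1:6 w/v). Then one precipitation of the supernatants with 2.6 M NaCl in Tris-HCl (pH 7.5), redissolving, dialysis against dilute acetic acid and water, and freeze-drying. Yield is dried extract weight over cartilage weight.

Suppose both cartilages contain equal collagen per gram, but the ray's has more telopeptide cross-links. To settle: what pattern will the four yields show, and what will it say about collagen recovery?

Let's start with what cross-links should do. Acetic acid releases collagen that isn't held by stable cross-links, which is a small fraction in cartilage. Pepsin trims the telopeptides and frees much more. So for dissolved collagen, we expect ray below shark in acid, both higher with pepsin, and a smaller proportional gap after digestion.

But we weigh whatever survives precipitation and dialysis, so what else is in the vial? Cartilage is rich in proteoglycan, and six hours of cold, dilute alkali plus EDTA may leave a good deal behind. Pepsin cuts its core protein, and the released chondroitin sulfate can associate with collagen, although high salt removes some. We also add pepsin itself. If we mean 1% w/v at 6 mL per gram, that is 60 mg per gram of cartilage. Carrying over just a tenth adds 0.6 percentage points, which matters against yields of roughly a few percent. Dialysis won't reliably remove either contaminant.

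Now what do we lose? At neutral pH, 2.6 M NaCl precipitates type I collagen well, but type II generally needs nearer 4 M. These cartilages can contain both, so we could discard much of the main collagen, to a different extent in each species. If the Tris fails to neutralize the acetic acid, type II will precipitate, so the actual final pH matters.

The likeliest pattern is therefore two low acid yields, with ray lowest, and two higher pepsin yields, with ray gaining proportionally more. However, those weights won't establish collagen recovery, and the ranking of the pepsin yields could reflect purity or precipitation losses. We should match the extraction volumes, precipitate in acid or at about 4 M neutral salt, and measure hydroxyproline in the cartilage, residue, discarded supernatant and product. Product hydroxyproline over starting hydroxyproline gives recovery, while a sulfated glycosaminoglycan assay and a gel will reveal the contaminants.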